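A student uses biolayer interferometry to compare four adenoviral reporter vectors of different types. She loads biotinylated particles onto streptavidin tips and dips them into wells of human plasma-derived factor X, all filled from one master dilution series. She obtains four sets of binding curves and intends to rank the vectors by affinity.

Question 1. Does the master series guarantee a fair ranking?

No. Plasma factor X may include active factor Xa, which affects measurements on only some adenovirus types. Tips expose particles to it just as SPR chips do.

Question 2. What should she do first?

She should inactivate Xa covalently with GGACK (125 µM, 30 minutes on ice), dialyze away free inhibitor, and use that preparation for all four vectors on new tips.

Question 3. How wrong were her original curves?

That is unknown, since the evidence is an informal SPR observation. Testing treated against mock-treated protein on separate fresh tips would tell her.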